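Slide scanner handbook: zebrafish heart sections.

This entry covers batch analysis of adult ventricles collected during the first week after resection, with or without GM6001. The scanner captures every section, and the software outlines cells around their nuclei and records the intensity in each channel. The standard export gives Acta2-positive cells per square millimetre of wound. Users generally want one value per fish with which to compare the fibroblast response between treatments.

Acta2 does not track fibroblast activation in these hearts. Activated fibroblasts turn on postnb and fn1a/b without measurable acta2 induction, and the additional Acta2+ cells in GM6001-treated wounds are negative for a col1a2 fibroblast reporter.

1. Scan a col1a2 reporter and fli1a alongside Acta2 and nuclei. The reporter locates fibroblasts, while fli1a flags endocardium, which can also express col1a2.
2. Include uninjured hearts and both groups at three and seven days, to separate injury from drug effects.
3. Confirm staining in vascular smooth muscle, then remove vessel-associated cells, which would inflate the count.
4. Classify roughly 650 cells per heart by reporter and Acta2 status. Double-positives divided by total Acta2+ cells gives the fibroblast share, which is likely to be negligible.
5. Verify with another fibroblast marker, because the supporting evidence involves only one reporter and one inhibitor.
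6. Compare treatments by fibroblast abundance and fibroblast postnb and fn1a/b on adjacent sections, since these reflect activation.
7. Label Acta2-only exports as cells of undetermined identity. "Myofibroblast-like" implies an origin that the scan cannot support.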